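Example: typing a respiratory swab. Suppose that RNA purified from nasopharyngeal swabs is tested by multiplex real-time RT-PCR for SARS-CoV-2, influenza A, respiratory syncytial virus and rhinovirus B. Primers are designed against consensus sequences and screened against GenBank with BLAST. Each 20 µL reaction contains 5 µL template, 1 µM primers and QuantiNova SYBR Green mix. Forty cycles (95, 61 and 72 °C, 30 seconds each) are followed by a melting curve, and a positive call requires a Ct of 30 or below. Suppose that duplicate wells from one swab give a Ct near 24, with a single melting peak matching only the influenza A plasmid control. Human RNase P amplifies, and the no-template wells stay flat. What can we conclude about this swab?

SYBR Green responds to any double-stranded DNA, so the Ct tells me only that something amplified. Its identity rests on the primers and the melting peak. Could that something be primer dimer, given several pairs at 1 µM? Dimers should also form in the no-template wells and would usually melt lower, so I can set that aside.

The swab also contains human and microbial nucleic acid that the blanks lack. To fool me, an unintended template would need two well-placed priming sites that escaped the BLAST screen and worked at 61 °C. It would then have to amplify efficiently enough to cross threshold six cycles inside the cutoff, and happen to melt like the influenza A product. That combination is unlikely. Without influenza A, I would expect RNase P alone, perhaps with a late product melting elsewhere. Plasmid carryover would give the right peak, but contamination heavy enough to give Ct 24 while sparing the blanks is also unlikely.

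I conclude that this swab is positive for influenza A RNA. SARS-CoV-2, respiratory syncytial virus and rhinovirus B were not detected, although a much scarcer second virus could go unseen in a shared reaction.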